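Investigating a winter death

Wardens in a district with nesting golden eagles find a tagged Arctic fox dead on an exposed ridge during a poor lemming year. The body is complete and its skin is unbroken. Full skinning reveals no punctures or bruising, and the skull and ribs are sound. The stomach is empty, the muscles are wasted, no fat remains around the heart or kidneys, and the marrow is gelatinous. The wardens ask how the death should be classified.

A lack of wounds is misleading when a fox has been largely eaten. Talon marks may then have vanished with the flesh, and feathers bitten from the attacker and held in the mouth may be the only clue. This body is complete, so the absence of injury is good evidence against predation. Interpret the findings in the normal way. Exhausted fat, wasted muscle and gelatinous marrow establish emaciation. Examine the teeth and organs for an underlying disorder, and record starvation if none is found.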